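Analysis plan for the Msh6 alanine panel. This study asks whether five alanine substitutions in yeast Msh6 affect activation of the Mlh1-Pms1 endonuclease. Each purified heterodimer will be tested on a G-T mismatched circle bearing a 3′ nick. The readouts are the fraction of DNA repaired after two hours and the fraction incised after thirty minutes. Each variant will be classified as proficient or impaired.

We will compare every variant with wild type at 100 and 140 mM total KCl, counting storage buffers and matching totals between repair and incision assays. Testing only at 100 mM can conceal an activation defect completely, even when repair requires the endonuclease. The upper concentration is provisional, given limited evidence, and will be lowered if wild type loses activity. For each assay and concentration, we will report (variant − background)/(wild type − background) from at least three experiments. Ratios declining with salt will indicate impairment. Proficiency will require passing both conditions and genetic confirmation.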